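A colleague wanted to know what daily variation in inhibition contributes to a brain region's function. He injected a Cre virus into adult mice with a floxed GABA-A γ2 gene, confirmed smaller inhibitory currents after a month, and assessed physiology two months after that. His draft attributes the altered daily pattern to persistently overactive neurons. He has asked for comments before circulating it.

The usual approach is to validate a deletion early and trust that result for the rest of the experiment, which overlooks the possibility that the cells later die. Adult γ2 loss can progress from apparent disinhibition at four weeks to degeneration at eight to twelve. His intended activation may have become an ablation.

He should first ask whether a lesion of this region would produce his phenotype. He should then collect brains at four, eight and twelve weeks for cleaved caspase-3 staining and neuron counts that do not depend on the viral label. Wild types given the same virus will reveal vector toxicity. Physiology should begin early enough to show which change comes first. Chronic excitation is not always lethal, and the evidence for death is largely qualitative and limited to one nucleus, so his own sections must decide.

Deletion also removes much more than daily variation. To test that variation, he should use Cre in adults to simultaneously excise native γ2 and activate a constitutive copy. He must then demonstrate roughly normal protein at four times of day, preserved currents that match between day and night, and living neurons at the endpoint.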